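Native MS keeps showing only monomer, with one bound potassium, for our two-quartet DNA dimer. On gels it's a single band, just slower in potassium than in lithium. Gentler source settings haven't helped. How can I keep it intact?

My best bet is that there is no dimer to keep intact. One potassium is just what a two-quartet monomer should bind, and loop topology alone can put such a monomer just behind the unfolded strand, where dimers also run. Even unfolded strands run slightly slower in potassium than lithium.

1. It may be monomeric throughout. Melt and cool at 295 nm and 0.2°C per minute, at your gel's DNA and potassium concentrations. Overlapping curves support a monomer, while hysteresis suggests multimers. Or anneal it with a version carrying a few extra thymines, then run the mixture beside each alone on a potassium gel. An intermediate band supports a dimer. Its absence is less conclusive, as tails can block stacking.

2. The dimer may form only under gel conditions. Typical MS samples have far less potassium and often less DNA. Anneal at 100 to 200 µM strand in 100 mM trimethylammonium acetate with 1 mM KCl, leave overnight, and dilute to 10 to 20 µM just before spraying. Also try 100 to 150 mM ammonium acetate, comparing both with your gel buffer by CD.

3. The dimer may be hidden in your spectrum. A two-potassium dimer at charge 8 overlaps a one-potassium monomer at charge 4. Look for halved isotope spacing or odd dimer charge states.

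If it remains ambiguous, use NMR, analytical ultracentrifugation or SEC-MALS in 100 mM KCl before spending more time on the source. Two-quartet monomers typically show several imino peaks above 12 ppm and, lacking buried quartets, lose all imino signals immediately in D2O, though loop pairing may blur this. Concentrating for NMR or annealing can create dimers your gel never contained, so compare a tenfold dilution.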